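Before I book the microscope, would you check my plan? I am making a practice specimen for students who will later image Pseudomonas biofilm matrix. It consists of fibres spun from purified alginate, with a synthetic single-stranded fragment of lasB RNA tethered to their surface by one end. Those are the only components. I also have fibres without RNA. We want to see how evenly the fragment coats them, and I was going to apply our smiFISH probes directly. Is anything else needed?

Go ahead and hybridise directly. In real Pseudomonas matrix, transcripts are masked by the extracellular DNA they are bound to, and a mild DNase I treatment is needed to uncover them. Your fibres contain no DNA, so the enzyme would have nothing to remove.

Equilibrate in a hybridisation buffer that your fibres tolerate, incubate with probes overnight at 37°C in the dark, and wash gently. Image the coated fibres, RNA-free fibres and a scrambled-probe control at identical settings. Subtract the background, then use intensity profiles along the fibres to judge evenness.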